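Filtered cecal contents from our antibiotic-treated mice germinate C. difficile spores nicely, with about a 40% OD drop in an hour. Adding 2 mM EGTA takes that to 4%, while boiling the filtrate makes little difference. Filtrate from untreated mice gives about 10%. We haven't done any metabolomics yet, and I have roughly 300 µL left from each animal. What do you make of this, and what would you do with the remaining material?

My best bet is a bile salt germinant, probably taurocholate, with amino acids, calcium or both as co-germinants. These survive boiling, which argues against an enzyme. Antibiotics typically raise taurocholate and deplete inhibitory secondary bile acids, which would explain the difference between groups. The EGTA result doesn't establish calcium as the co-germinant, because even germination driven by glycine appears to need trace calcium, which excess EGTA removes. EGTA also binds other metals and can lower pH.

I'd keep animals separate and spend the material in this order:

1. Freeze 50 µL at -80 °C for targeted bile acid and amino acid measurements, which will tell you more than untargeted metabolomics.
2. Use 20 µL for a colorimetric calcium assay and a pH check.
3. Use about 120 µL of treated filtrate to compare no addition, EGTA, EGTA plus 3 mM CaCl2, and EGTA plus 3 mM MgCl2, all buffered to the same pH. Rescue by calcium but not magnesium implicates calcium in either role.
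4. Spike untreated filtrate with 0.1% taurocholate, calcium or both. Rescue indicates what is limiting, while failure suggests inhibitors.
5. Use leftovers to test cholestyramine depletion and taurocholate add-back.

To test calcium as a co-germinant, rebuild the measured bile acid and amino acid mix in ordinary, chelator-free buffer, with and without the measured calcium. Use ∆dpaAB spores if available, since wild-type spores release enough calcium to stimulate their neighbors.

Work out the conditions in buffer first, using 30 µL reactions in a 384-well plate. Confirm germination by phase contrast and include spore-free blanks, because added calcium can precipitate. If volume runs short, score 10 µL reactions by microscopy alone.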